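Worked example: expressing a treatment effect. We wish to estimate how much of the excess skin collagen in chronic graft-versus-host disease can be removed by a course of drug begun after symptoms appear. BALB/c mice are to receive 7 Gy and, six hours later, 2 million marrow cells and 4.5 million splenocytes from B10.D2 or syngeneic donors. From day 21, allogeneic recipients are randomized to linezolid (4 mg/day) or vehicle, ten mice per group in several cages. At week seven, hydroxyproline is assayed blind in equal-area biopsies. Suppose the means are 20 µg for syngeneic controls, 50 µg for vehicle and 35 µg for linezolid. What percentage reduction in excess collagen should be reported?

The excess is defined against the syngeneic controls, which share the irradiation, injection and biopsy procedures. Collagen changes caused by those steps are therefore represented in the 20 µg baseline, while the vehicle group accounts for the carrier and the handling during dosing. Vehicle-treated mice carry an excess of 30 µg, and linezolid-treated mice carry 15 µg.

Linezolid is also an antibiotic, and at roughly 200 mg/kg daily it will probably alter the gut flora, which can influence graft-versus-host disease. That could account for some or even all of the benefit. However, collagen lowered through the microbiome is still collagen lowered by the drug, so this affects the explanation and leaves the percentage intact. The same holds for any suppression of donor lymphocytes through inhibition of mitochondrial translation.

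The drug could also change body weight, skin fat or water content. This would matter if collagen were expressed per milligram of tissue, but total hydroxyproline in equal-area biopsies is largely insensitive to it. Skin stretching or assay interference would have to lower the reading by 30% to mimic the effect. That is implausible with consistent sampling, and residual linezolid is not a credible source of such interference after hydrolysis.

Finally, fibrosis can keep accumulating after day 21, so the endpoint combines prevented deposition with any breakdown of existing collagen. Separating them would require a day-21 measurement, but the comparison at week seven holds either way.

The figure to report is (50 − 35)/(50 − 20) × 100, or a 50% reduction in excess skin collagen relative to vehicle at week seven, with treatment begun on day 21. Hydroxyproline is proportional to collagen, so no conversion is needed. The 30% obtained by dividing by 50 µg describes the reduction in total collagen.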